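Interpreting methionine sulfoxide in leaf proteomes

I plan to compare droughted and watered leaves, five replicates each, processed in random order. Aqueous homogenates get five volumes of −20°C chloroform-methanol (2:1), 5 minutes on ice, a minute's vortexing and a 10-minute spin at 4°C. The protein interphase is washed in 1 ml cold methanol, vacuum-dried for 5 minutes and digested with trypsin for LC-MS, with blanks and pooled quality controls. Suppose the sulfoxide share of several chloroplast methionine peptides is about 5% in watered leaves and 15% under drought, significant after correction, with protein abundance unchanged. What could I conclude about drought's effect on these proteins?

The mass spectrometer sees an extra oxygen on methionine regardless of whether it was added in the leaf, the tube or the ion source. If drought had no effect, both groups should show a similar background, unless something in droughted extracts oxidised an extra tenth of these residues during handling.

Organic solvents do dissolve more oxygen than water, but ground-state oxygen reacts very slowly with methionine. About a quarter of an hour in the cold should contribute very little, and both groups get the same exposure. Digestion and electrospray could account for a good part of the 5% baseline, but with randomised processing they are unlikely to create a ten-point gap.

The leaf material deserves more thought, because blanks and pooled controls would miss oxidation that depends on the treatment group. Droughted leaves may carry more peroxide, but even 100 µM in the homogenate would oxidise only roughly 0.1% of methionine over this period. Extracted chlorophyll can generate singlet oxygen in light, but both groups contain it, quenching carotenoids are extracted alongside it, and the pigments are soon separated from the protein. Shading the tubes is sensible, though a differential effect this large is unlikely in a brief, cold extraction.

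You could reasonably conclude that drought raises the steady-state sulfoxide share at these chloroplast protein sites by about ten percentage points, without changing the proteins' abundance. The threefold ratio is less exact, because the baseline includes some handling oxidation and the two peptide forms may ionise differently. The increase could reflect faster oxidation, slower repair by methionine sulfoxide reductases or slower replacement of oxidised protein, and it does not by itself show altered function.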